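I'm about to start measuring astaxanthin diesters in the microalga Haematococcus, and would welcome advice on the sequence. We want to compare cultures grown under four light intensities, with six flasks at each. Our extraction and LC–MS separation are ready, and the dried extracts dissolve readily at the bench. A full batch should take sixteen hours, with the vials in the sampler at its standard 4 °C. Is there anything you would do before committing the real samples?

I would first find out whether sixteen hours at 4 °C lowers your diester signals. Dissolving at the bench does not guarantee that a very apolar compound will read correctly after a cold wait.

The known case is zeaxanthin dipalmitate in goji fruit extracts. Its signal decreases by roughly a tenth an hour in a 10 °C tray, probably through slow crystallization, and is stable at 20 °C. Whether algal astaxanthin diesters do the same at 4 °C isn't established, so let your own extract decide.

1. Choose one diester-rich extract and dissolve it in the injection solvent you will use for the cultures.
2. Make it as concentrated as you can while staying within the detector's linear range. A weak solution might miss a solubility problem, and a saturated peak could conceal a loss.
3. Split it between amber vials and seal them, so that light and evaporation do not confuse the comparison.
4. Hold one set at 4 °C and the other at 20 °C for the full sixteen hours.
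5. Inject cold and 20 °C vials in turn, several times over, keeping each at its own temperature between injections. Alternating prevents instrument drift from favouring one set.
6. Do not rewarm or mix the cold vials. You need to sample them just as the needle would find them late in a real queue.
7. For each diester, compare the average areas at the two temperatures, and judge the gap against the spread of repeat injections.

Simply watching a pooled sample decline in the cold tray would be less helpful. You would naturally blame degradation and keep cooling, while flasks appeared to differ because of their place in the queue.

If the cold areas are lower beyond injection scatter, chilling is costing you signal, so run the cultures at 20 °C. If they are not, keep 4 °C, which is sensible for degradable pigments that stay dissolved.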